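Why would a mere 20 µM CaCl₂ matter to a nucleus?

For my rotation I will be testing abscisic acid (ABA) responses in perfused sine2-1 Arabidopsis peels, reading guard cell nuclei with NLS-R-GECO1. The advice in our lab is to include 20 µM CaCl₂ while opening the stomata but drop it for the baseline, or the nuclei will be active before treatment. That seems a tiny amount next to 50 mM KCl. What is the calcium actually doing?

Best answer: The activity depends on that calcium, but the mechanism is unsettled. The calcium could set off the fluctuations itself, or it could allow activity that something else initiates. Taking it away would calm the nuclei in either case, so your lab's advice holds under both explanations.

The effect itself is clear. In perfused peels with your sensor, guard cell nuclei fluctuate in full opening buffer before they receive ABA. This happens in Col-0 and sine1-1 as well as sine2-1. If you dismiss the concentration as too small, you end up dividing by a wandering baseline and looking at later peaks that you cannot simply attribute to the hormone. Dropping the CaCl₂ largely prevents the early activity, and you still get fluctuations once ABA arrives. There is no need for EGTA.

Give your peels 3 h of constant light in the complete buffer, mount them, and image for 5 min in the same recipe minus CaCl₂. Use that period's mean as F₀ in (F − F₀)/F₀, then switch to 20 µM ABA, giving control peels vehicle alone.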